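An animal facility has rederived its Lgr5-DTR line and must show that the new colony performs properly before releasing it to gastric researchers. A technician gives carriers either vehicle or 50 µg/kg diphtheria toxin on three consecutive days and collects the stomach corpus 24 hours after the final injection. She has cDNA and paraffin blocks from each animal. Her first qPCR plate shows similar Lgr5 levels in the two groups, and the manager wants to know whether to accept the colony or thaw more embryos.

**Question 1. Does this plate justify rejecting the colony?**

It does not. A bulk signal is roughly the number of expressing cells multiplied by the transcripts in each. Losing chief cells raises stromal R-spondin 3 (Rspo3), which strengthens Wnt signaling, and Lgr5 is a Wnt target. Over three days, surviving gland and isthmus cells apparently make enough extra Lgr5 to erase the entire drop. A working colony can therefore give control values with hardly any chief cells left. In situ hybridization would mislead too, because it detects the survivors' transcripts.

**Question 2. How should the technician reach a decision?**

She should count chief cells in the blocks. Her harvest time is suitable, since markers start returning by day three and recovery can finish within a week.

First, she stains sections by immunofluorescence for gastric intrinsic factor (GIF), together with GSII lectin and Ki67. Next, she counts GIF+ cells in vertically cut glands from matched corpus regions. She lists GIF+GSII+ cells separately because they may be transitional or regenerating. For each animal she then calculates:

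Depletion = 1 − (GIF+ cells per gland ÷ vehicle mean).

The colony passes if basal GIF+ cells are nearly gone from treated mice and preserved in vehicle mice. An intact GIF+ compartment suggests failure. No cutoff has been validated, so she should start at 80–90% and refine that in a pilot.

**Question 3. What would make her verdict secure?**

A cell can lose a marker without dying, so she should confirm by histology that chief cells are missing. She should also see more Ki67 in neighboring survivors, with lower Gif and higher Rspo3 in her cDNA. Flat Lgr5 is compatible with all of these signs of success.

The evidence for this masking is limited, and laboratories report mixed results. She should plot Lgr5 against GIF counts to see whether it occurs in her facility.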